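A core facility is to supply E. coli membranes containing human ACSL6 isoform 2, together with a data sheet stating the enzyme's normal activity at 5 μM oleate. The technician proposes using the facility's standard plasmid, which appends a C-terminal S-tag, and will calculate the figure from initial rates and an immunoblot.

**Why might the figure mislead?**

In these membranes, the S-tagged enzyme is roughly tenfold less active than one with N-terminal hexahistidine. Whether tag identity or position is to blame is unresolved.

**Which construct should be the default?**

The technician should put hexahistidine at the N-terminus and leave the C-terminus native.

**What must happen before the sheet is issued?**

Results differ between labs, so the technician should compare background-subtracted rates per enzyme with those of clearly active, untagged ACSL6. If they match, the tagged value can be printed as native. Otherwise, print the untagged value.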